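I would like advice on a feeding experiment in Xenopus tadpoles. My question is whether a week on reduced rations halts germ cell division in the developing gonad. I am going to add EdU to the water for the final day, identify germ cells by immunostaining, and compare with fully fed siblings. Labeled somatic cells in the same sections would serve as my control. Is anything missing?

You need a control within the germline. In larval zebrafish, EdU baths can label gonadal soma yet miss multiplying germ cells. Findings vary between labs, and in tadpoles this is a possibility to check.

Count germ cells in unexposed, fully fed siblings at two ages, and see whether your bath labels germ cells during that growth. Confirm any negative in the underfed group with counts or phospho-histone H3 staining of unexposed animals.

Keep EdU if multiplying germ cells label reliably. If only soma labels while they increase, compare diets by counts and phospho-histone H3.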